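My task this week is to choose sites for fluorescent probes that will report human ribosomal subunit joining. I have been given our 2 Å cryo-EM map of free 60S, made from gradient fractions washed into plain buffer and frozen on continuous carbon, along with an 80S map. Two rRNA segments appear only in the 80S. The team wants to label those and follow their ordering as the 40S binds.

I should have the free 60S remade before ordering probes, keeping about 12% sucrose through concentration and 1.2% on the grid. Washing it out can disorder a lone subunit's outer rRNA despite carbon and a superb core, whereas 80S ribosomes reportedly cope. Our assay could therefore be chasing an artefact. I will compare both 60S maps near 6 Å, using equally many particles. If the segments show up without any 40S, I need other sites. The sucrose evidence is modest, so continued absence would not prove that joining orders them.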